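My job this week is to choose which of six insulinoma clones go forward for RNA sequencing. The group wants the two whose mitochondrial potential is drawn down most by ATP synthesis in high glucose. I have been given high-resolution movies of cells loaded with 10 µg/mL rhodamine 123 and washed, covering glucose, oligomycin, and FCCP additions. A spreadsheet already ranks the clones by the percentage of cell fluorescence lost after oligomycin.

Those percentages come from mostly mitochondrial light, assumed constant through quenching. Oligomycin can reduce it without changing potential, so I could end up sequencing whichever clones dim most.

Before choosing, I will locate permanently mitochondria-free nuclear patches on a maximum time projection of each spatially high-pass-filtered movie. Their unfiltered intensity, minus background and divided by baseline, reports cytosolic dye and should rise with FCCP. Wherever filtered mitochondrial brightness falls but nuclear brightness holds, I cannot count the loss as hyperpolarization. Any remaining ranking needs calibrated, nonquenching TMRM, since clones may differ in mitochondrial content and starting potential.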